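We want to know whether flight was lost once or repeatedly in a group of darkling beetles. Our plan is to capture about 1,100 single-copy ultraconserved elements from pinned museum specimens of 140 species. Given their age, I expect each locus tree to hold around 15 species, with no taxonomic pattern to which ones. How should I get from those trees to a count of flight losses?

Ordinarily you would map flight onto a hybrid weighted ASTRAL tree, but in simulations that method slips behind ASTRAL-III at 80% of species randomly missing per gene. Your loci will lack nearly 90%, approaching levels where ASTRAL-III can also miss many branches.

Run Asteroid, unweighted ASTER and ASTRAL-III on your original locus trees. If they disagree, add Asteroid's splits to ASTRAL-III's search, keeping the rerun if its quartet score improves. Then reconstruct flight on each remaining topology, and report any loss that depends on a disputed clade as uncertain.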